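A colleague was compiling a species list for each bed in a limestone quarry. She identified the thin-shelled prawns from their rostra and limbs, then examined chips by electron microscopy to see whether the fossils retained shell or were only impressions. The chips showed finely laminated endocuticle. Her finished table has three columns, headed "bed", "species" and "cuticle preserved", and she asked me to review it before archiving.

The table can be archived as it is. Laminated endocuticle causes trouble in such prawns when someone takes it as a sign that the animal died there, because a moult can look identical inside. None of her columns makes that claim. A shed shell documents a species just as a body does, and the laminae show that cuticle structure survives in either case. She should keep her identifications and enter "yes" under cuticle preservation for the sampled specimens, with no further sorting needed.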